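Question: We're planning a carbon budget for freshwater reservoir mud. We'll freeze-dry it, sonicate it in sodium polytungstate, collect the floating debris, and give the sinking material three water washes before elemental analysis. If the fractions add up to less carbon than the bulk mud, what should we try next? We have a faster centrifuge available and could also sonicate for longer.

Best answer: I'd look first at the one thing you never analyse, the wash water. A cleanup removes whatever is mobile under its conditions, and that can include part of your target. Genome assembly has a similar problem: the program FALCON-Phase trims sequence ends that don't align, and real genes can then appear to be missing.

Your equivalent would be organic matter leaving the pellet, making the minerals seem to store less carbon than they do. In topsoils separated in sodium-based liquids, three washes cost about a tenth of the total carbon, probably because sodium-loaded particles disperse and organic matter dissolves as the salt is diluted. For reservoir mud that's a suspicion, so test it. Faster spinning won't retrieve anything dissolved.

Run matched tubes, washing one set and leaving the other unwashed. First analyse the polytungstate powder to confirm that it has no carbon or nitrogen. Aspirate the unwashed pellets, dry them to constant mass at about 50 °C, weigh them with their salt, and grind everything. Use that salt-inclusive mass to calculate the pool. If washing is responsible, these tubes should come closer to the bulk value, and the difference should turn up in the other set's washings. In that case, use unwashed pellets for the whole budget.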